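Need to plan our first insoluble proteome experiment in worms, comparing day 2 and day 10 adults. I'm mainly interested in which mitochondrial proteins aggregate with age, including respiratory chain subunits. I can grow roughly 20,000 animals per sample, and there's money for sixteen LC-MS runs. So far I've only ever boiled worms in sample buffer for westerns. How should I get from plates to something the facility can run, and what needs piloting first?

I'd isolate the detergent-insoluble fraction from whole worms, using four biological replicates per age. Running each pellet and its total lysate fills sixteen runs and separates aggregation from abundance changes.

1. Grow synchronized worms, treating both ages with FUdR from late L4. Remove dead animals and progeny, wash in M9 and freeze.
2. Grind in liquid nitrogen, then sonicate on ice in 50 mM Tris pH 8, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.5% SDS with protease inhibitors.
3. Clear debris at 500 × g, equalize protein and save some total lysate.
4. Spin at 20,000 × g for 20 minutes at 4°C, then wash the pellet three times in the same buffer.
5. Dissolve in 8 M urea, 2% SDS and 50 mM DTT at room temperature. Don't boil, since hydrophobic subunits clump and hot urea modifies proteins.
6. Ask the facility for S-Trap or SP3 digestion and DIA. Agree on normalization beforehand, because equal peptide loading hides a global increase.

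Pilot extraction at both ages first, since unextracted membranes mimic aggregates. Blot for NUO-2 and ATP-1, which should be largely soluble at day 2, and increase buffer volume if they aren't. Sonication can change how much membrane protein pellets, so add pulses until the insoluble share of a membrane subunit such as CTC-1 levels off, then use that setting throughout. Also check that young pellets meet the facility's minimum yield, as they will be your limiting samples.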